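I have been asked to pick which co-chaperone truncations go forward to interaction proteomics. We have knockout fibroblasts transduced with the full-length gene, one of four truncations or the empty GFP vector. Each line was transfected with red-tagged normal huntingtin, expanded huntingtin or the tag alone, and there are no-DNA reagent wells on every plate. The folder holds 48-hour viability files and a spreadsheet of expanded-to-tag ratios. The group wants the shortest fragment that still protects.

My choice depends on ranking rescue correctly, so I need to see what those ratios were divided by. A line without a working co-chaperone might die from the red tag alone. As a hypothetical, a ratio of 0.8 means overall viability of 0.8 if the tag is harmless, but 0.4 if the tag kills half the cells. A useless fragment could tie with the full-length protein, and I would send it for proteomics.

I will return to the viable fractions and compute V(construct) / V(reagent only) for all three constructs in all six lines. Each derivative needs its own check, because carrying the vector can change what cells tolerate. I will also inspect the raw reagent values. Those wells cannot take a red-positive gate, so I must confirm that the ranking survives identical gating.

If the tag scores near one throughout, the spreadsheet can stand. If it does not, I will rank on reagent-normalised viability, display the controls alongside, and choose the shortest fragment that approaches full-length rescue. Should that fragment also relieve control toxicity, I will describe it as probably protecting against general expression stress.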